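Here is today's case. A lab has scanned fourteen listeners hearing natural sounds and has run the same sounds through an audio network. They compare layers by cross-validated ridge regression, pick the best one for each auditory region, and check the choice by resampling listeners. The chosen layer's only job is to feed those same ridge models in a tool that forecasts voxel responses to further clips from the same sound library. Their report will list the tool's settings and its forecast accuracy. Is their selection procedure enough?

When would we worry? We would worry if they claimed that a region corresponds to a layer. Regression and representational similarity analysis can each reliably choose different layers, because only regression reweights units, so that claim needs both.

But look at what this layer is for. It feeds a ridge predictor, so held-out ridge accuracy is exactly the quantity they care about, and the choice of metric is already settled. They should go ahead. Select the layer by cross-validation, check its stability across listeners, and report accuracy on sounds kept out of both fitting and selection.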